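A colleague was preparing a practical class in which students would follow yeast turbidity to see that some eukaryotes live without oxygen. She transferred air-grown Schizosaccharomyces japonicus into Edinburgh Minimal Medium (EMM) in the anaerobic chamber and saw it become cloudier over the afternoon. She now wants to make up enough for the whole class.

That afternoon's growth could have run on lipids made in air. Before scaling up, she should preculture anaerobically in EMM, reinoculate fresh oxygen-free EMM at the class temperature, and check that growth continues. The species needs no added sterols and can approach aerobic rates in EMM at 37 °C, but outcomes vary between laboratories for reasons nobody has established. Aerobic EMM and anaerobic yeast extract with supplements (YES) should run alongside. If only those grow, she can use either tested alternative, YES or buffered, supplemented yeast nitrogen base.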